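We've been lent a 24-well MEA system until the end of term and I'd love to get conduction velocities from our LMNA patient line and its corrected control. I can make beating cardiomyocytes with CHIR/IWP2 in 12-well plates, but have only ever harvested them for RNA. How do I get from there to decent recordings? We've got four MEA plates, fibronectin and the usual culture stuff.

Replate them as small, dense monolayers over the electrodes, using one plate as a pilot. Around day 12 to 18, once beating is coordinated, dissociate cultures (ideally over 80% cTnT positive) with 10x TrypLE for 5 to 10 minutes, stopping once they lift. Unpurified cells replated after roughly day 20 can reconnect poorly, which could mimic an LMNA conduction defect. That cutoff may vary, so check both lines for even propagation in the pilot.

Coat each array with 8 µL of 50 µg/mL fibronectin for an hour at 37°C without letting it dry. Replace with 50,000 cells in 8 µL RPMI/B27 containing 10% serum and 10 µM Y-27632. Keep humidified for an hour, then top up gently. Switch to RPMI/B27 the next day and feed every two days.

Record after 10 to 14 days at 37°C, at least four hours after feeding. Velocity depends on rate, so pace both lines identically if possible. Put both on each remaining plate at the same age, with an independent differentiation per plate.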